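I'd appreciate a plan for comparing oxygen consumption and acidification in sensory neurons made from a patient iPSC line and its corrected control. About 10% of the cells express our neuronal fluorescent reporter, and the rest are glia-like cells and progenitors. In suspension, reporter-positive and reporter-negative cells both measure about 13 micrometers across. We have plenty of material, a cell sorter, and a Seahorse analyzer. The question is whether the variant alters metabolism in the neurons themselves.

Sort the neurons and assay the enriched population, as you normally would for a minority cell type.

Purification can be unnecessary when a few cells are far bigger than their neighbors. That is the likely reason neurons can dominate both readouts in overnight adult rat dorsal root ganglion cultures. Your two populations have the same diameter, however. The neurons make up roughly a tenth of the cell volume you seed, and there is no reason to expect them to supply most of either signal.

1. Differentiate the patient and corrected lines side by side, and harvest them at the same age.

2. Dissociate gently and collect live, single, reporter-positive cells using a wide nozzle and low pressure. Keep the gates and handling times the same for both lines.

3. Seed equal numbers onto your usual neuronal coating, leaving cell-free wells for background correction. Use a pilot plate to choose a density that gives rates comfortably above background, and titrate FCCP at that density.

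4. Allow both lines the same recovery period. Check survival and neurite growth, and confirm that dividing cells have not repopulated the wells.

5. Run both lines on one plate. Record baseline rates, then inject oligomycin, FCCP, and rotenone with antimycin A. Respiratory carbon dioxide also acidifies the medium, so account for it before equating acidification with glycolysis.

6. Fix the wells, count nuclei, and confirm that neuronal purity is high and similar between lines. Divide the background-corrected rates by the cell counts.

7. Repeat with independent differentiations. Average the replicate wells within each one, and analyze the patient and corrected values as pairs.

Report the final purity and recovery time with your results, since the comparison describes neurons that have been sorted and replated.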